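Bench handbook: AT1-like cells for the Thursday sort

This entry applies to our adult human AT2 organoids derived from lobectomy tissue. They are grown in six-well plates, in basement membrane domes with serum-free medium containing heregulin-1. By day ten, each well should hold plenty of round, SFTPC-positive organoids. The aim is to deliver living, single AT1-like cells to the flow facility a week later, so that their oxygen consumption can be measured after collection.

1. Add LATS inhibitor (initially 10 µM TRULI) to complete expansion medium for seven days, because this suffices to induce AGER.
2. Retain Wnt activators and growth factors at every feed. Dropping them, as standard recipes do, risks unhealthy organoids that won't dissociate intact.
3. Check TrypLE digestion every four minutes, because even these organoids may need thirty.
4. Select AGER-positive cells, because AT2 cells persist. Record them as largely transitional.
5. Rehearse on spare domes, counting live AGER-positive singlets, because improved viability is unmeasured and sorting and metabolic readouts need validation.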